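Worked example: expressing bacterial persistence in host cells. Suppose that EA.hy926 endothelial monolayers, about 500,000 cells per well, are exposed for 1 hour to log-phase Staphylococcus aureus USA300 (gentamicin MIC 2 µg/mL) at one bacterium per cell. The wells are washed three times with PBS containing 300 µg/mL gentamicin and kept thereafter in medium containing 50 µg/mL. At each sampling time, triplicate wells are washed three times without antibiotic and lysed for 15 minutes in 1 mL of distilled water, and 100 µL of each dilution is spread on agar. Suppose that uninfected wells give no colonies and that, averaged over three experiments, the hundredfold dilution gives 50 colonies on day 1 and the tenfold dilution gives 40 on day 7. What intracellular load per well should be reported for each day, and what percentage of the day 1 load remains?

I'm counting bacteria that survive lysis and form colonies, so I first ask whether they could have come from outside the cells. Continuous gentamicin at 25 times the MIC should leave few extracellular survivors, and washing removes more. Without intracellular survival I would expect nearly blank plates, while the uninfected wells argue against contamination.

Could carried-over gentamicin hide colonies? If roughly 50 µL remained after each 1 mL wash, three washes would reduce it thousands of times, far below the MIC even before dilution and plating. Antibiotic released from the tiny volume of the cells would also be heavily diluted. Some gentamicin does enter cells over a week, and host cells may die, but both affect why the load falls without invalidating the count of what remains.

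For day 1, I multiply 50 colonies by 100 and divide by 0.1 mL, giving 50,000 CFU/mL. For day 7, 40 multiplied by 10 and divided by 0.1 mL gives 4,000 CFU/mL. With 1 mL of lysate, I would report 5 × 10⁴ intracellular CFU per well on day 1 and 4 × 10³ on day 7, so 8% of the day 1 culturable load remains.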